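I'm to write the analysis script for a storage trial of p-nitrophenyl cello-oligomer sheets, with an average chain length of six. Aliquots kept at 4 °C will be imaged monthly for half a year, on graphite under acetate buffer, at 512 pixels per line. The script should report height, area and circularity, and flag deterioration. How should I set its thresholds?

Any threshold assumes that the picture reflects what was in the tube. Between tube and picture, though, comes adsorption, which may alter an assembly or enrich one kind over another. A script can't separate that contribution from ageing.

For this material, graphite produces round, soft features with line artefacts, while mica shows rigid sheets. The reason isn't settled and the evidence is mostly qualitative, but the consequence for me is clear. Even the first aliquot could be flagged as rounded and degraded. If I took that as my baseline instead, I could overlook real changes later. A height check wouldn't rescue me, because 3.5 nm on graphite is so near the 4 nm on mica.

I'll ask for mica at every time point before writing any thresholds. The day before imaging, we'll spread 60 µL of 4 mg/mL aqueous suspension on 1 cm² of freshly cleaved mica and leave it for 16 hours at room temperature. After a water rinse, it goes under 50 mM sodium acetate, pH 5.0. We won't substitute dilute, never-dried adsorption, which is untested. I'll exclude overlapping sheets and derive the limits from replicate mica preparations at month zero.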